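An expectation built on one kind of subject makes the next kind seem more similar than it is. When a bird virus is sequenced from cell cultures, a laboratory-adapted control can give abundant viral reads, possibly because it grows to higher levels. Field samples prepared identically give mostly host material, so a run budgeted on the control falls short.

In microscopy, a program taught to trace vessels in eyes and chick membranes can invent branches inside thick skin vessels, perhaps confused by their width. Its length totals still look sensible. In both fields something visibly works, while the quantity of interest has never been validated on the intended subject.

Consider a wildlife survey.

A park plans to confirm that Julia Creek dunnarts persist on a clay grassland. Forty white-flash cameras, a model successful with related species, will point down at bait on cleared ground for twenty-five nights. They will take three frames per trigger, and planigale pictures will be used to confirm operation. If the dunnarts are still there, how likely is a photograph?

All the grounds for optimism concern other animals, so the forecast inherits their habits. Relatives stand where the laboratory control stood, and planigale pictures resemble those sensible length totals. Neither shows that this dunnart will walk under a camera, and the park could announce a loss that has not occurred.

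The size of the problem has to come from field knowledge. These cameras can detect the species about a tenth as often per night as box traps, for reasons still untested. At a rough rate of one event per 1,800 camera-nights, the planned thousand gives only about a 40% chance.

That figure is uncertain and other teams' results are mixed, so measure it. Alternate cameras and box traps on occupied grids, removing camera bait during trapping, and calculate p as independent dunnart detections per working trap-night. Publish 1 − (1 − p)^n beside any blank survey of n trap-nights. If it is low, infer neither loss nor decline, and return with the better method, probably box traps.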